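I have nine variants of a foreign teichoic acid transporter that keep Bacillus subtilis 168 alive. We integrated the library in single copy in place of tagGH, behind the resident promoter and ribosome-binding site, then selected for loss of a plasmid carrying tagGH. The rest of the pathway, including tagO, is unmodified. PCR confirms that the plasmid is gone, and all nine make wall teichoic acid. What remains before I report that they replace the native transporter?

Rebuild each allele in a fresh parent, remove the plasmid again, and confirm growth and polymer production. This ordinary check excludes unrelated suppressors. Hits can fail to transfer when selection drives the initiating enzyme from an inducible promoter, which may ease survival even at nearly normal polymer output. Your tagO kept its own control, and the variants were selected in single copy at the native locus, so they have already met the normal demand. You need no second background. Report those that repeat as replacements, with their yields and growth.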